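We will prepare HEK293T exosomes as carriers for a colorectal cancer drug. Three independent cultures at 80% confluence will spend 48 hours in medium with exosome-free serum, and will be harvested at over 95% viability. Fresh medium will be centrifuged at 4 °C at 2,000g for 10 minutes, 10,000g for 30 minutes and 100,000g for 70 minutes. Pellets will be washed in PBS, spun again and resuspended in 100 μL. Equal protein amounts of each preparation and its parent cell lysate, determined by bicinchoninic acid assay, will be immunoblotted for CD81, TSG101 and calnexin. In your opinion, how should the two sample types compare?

Your comparison depends on how much of the pellet's protein is really vesicular. Assuming roughly 30 mL of freshly harvested conditioned medium with 10% serum, you start with over 100 mg of serum protein against perhaps 5–30 μg of vesicle protein. Leaving 50 μL behind after the first ultracentrifugation carries over about 200 μg, but a full-tube wash cuts that several hundredfold, to below 1 μg. Some serum aggregates will pellet again and inflate the protein reading, but they would have to dominate it to erase a severalfold CD81 enrichment. Your yield should support a few micrograms per lane.

Dead cells could also contribute endoplasmic reticulum fragments. With over 95% viability and two clearing spins removing most debris, that contribution should be small beside the calnexin in whole lysate.

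At equal protein loading, I expect CD81 to be clearly stronger in the exosome preparations, and TSG101 to be present and probably enriched, though less markedly. Calnexin should be strong in the lysates and absent or faint in the preparations. That pattern across all three cultures would support enrichment of small extracellular vesicles with little cellular contamination.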